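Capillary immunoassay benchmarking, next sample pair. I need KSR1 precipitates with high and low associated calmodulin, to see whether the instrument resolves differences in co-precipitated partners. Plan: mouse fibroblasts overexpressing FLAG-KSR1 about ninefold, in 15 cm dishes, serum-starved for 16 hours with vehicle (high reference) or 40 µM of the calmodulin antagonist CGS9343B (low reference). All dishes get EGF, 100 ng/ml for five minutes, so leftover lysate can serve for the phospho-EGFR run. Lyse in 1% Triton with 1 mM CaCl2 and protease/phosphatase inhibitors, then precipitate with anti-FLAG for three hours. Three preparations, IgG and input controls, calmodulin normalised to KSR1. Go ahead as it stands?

What I need from this pair is a difference I can trust before it reaches the instrument, since otherwise two similar peaks would tell me nothing. Ninefold overexpression probably doesn't threaten that. Calmodulin is abundant, the extra bait helps detection, and normalising to KSR1 should absorb modest changes in expression after sixteen hours of drug.

The antagonist is less reassuring. It binds reversibly, and I would be diluting it into calcium-containing lysis buffer for a three-hour precipitation. Calmodulin displaced in the cells could rebind in the tube and lift my low reference. Some difference might persist, but I can't say how much.

Then there's the EGF, which I included only to serve another experiment. Giving it to every dish feels balanced, but that doesn't mean it preserves the gap. Five minutes of strong stimulation is just when KSR1 is moving to the membrane and rearranging its partners, while calcium signals are redirecting calmodulin. If activation releases calmodulin from KSR1, my high reference falls towards the low one. If the antagonist also hinders that rearrangement, the two arms won't even shift equally. I don't know the direction for certain, but I'm risking the benchmark to save a dish.

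Do I need to create the contrast in living cells at all? The association depends on calcium, which my buffer supplies, and Triton should be mild enough to preserve it. Chelating calcium would suppress binding throughout the precipitation, and splitting one lysate would give both references identical starting material. Capture should be unaffected with the M2 anti-FLAG antibody, which, unlike M1, needs no calcium.

So I'm changing the plan. I'll make three preparations from starved cells without drug or EGF, split each lysate, and keep one half in 1 mM calcium and the other in excess EGTA through the washes, retaining the IgG and input controls. I think a clear separation is very likely. The phospho-EGFR run gets its own stimulated dish.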